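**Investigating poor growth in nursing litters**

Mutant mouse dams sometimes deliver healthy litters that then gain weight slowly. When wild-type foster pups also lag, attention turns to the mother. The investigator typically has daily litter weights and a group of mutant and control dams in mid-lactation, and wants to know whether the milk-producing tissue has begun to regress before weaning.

Analyze both the thoracic #3 and inguinal #4 glands from every dam. Pups grow on the output of five pairs, and #3 can involute while the customary #4 sample retains normal markers. Keep the positions separate and compare each with the same position in controls. Diagnose involution wherever alveolar loss accompanies raised pSTAT3, raised cleaved caspase-3 and reduced pSTAT5. How often the positions disagree is unknown, so check both in your own line. A normal #4 alone supports only the statement that involution was not detected in that gland.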